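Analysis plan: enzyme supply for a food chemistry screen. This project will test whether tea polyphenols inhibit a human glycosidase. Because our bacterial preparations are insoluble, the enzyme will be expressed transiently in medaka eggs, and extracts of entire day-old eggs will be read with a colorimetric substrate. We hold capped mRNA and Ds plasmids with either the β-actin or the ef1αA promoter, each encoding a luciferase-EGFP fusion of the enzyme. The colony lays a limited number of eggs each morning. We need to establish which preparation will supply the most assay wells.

**Expected choice.** The default for production will be the ef1αA plasmid delivered into the yolk, which should give around 3.5 times its cytoplasmic activity. Conventional cytoplasmic delivery serves to get material into the embryo, but our extract also recovers enzyme made elsewhere in the egg.

**Design.** All three constructs will be evaluated at both sites before any is dropped. They perform similarly in the cytoplasm, and only ef1αA benefits substantially from yolk delivery. Choosing a construct first and a site afterward could therefore eliminate the best combination.

**Injection.** Plasmid mixes will contain 10 ng/µL DNA and 100 ng/µL Ac transposase mRNA. For yolk delivery, one-cell eggs will rest unaligned in wells and receive 2–4 nL. These groups will be about 25% larger, since roughly a third of the eggs may die, compared with about a sixth after cytoplasmic delivery.

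**Extraction.** After one day at 28°C, we will count surviving and fluorescent eggs and harvest promptly, because waiting reduces activity. A signal concentrated in the yolk will count as success. Positive eggs will be homogenized with their yolk, initially at 40 per 50 µL of buffer. Cleared supernatants will be read against extracts of uninjected eggs.

**Decision rule.** We will report activity per unit of total protein and select the condition that maximizes the following quantity:

Yield per injected egg = activity per positive egg × survival fraction × positive fraction.

The positive fraction is calculated among survivors. It should be high everywhere and cannot identify the best condition alone. After losses, we anticipate an advantage of about threefold for ef1αA in yolk.

**Uncertainty.** That expectation has narrow support, limited to a single reporter and strain. The final choice will rest on glycosidase activity itself, and we will verify that the fusion is functional before screening polyphenols.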